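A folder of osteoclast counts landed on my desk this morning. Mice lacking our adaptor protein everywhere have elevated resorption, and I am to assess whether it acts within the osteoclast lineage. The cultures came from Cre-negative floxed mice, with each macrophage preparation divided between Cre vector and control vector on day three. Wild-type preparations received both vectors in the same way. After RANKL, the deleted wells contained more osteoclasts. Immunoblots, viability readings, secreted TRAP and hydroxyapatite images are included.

Cre first reached these cells on day three of culture, so the donors had the adaptor in every tissue until harvest. I would worry if the marrow had come from the global knockouts, because mutant stroma or hormones can prime or enrich precursors, and that history can pass for an intrinsic effect in defined medium. Here, both halves of each preparation shared one normal animal. There is no difference in history to carry over, and I can analyse the experiment as it stands.

First I will check the immunoblots for loss of the adaptor, and confirm that viability and plating density were comparable between vectors. I will also look at the plate map for the RANKL doses and make sure that any wells given only M-CSF stayed free of osteoclasts.

Next I will average replicate wells within each mouse and condition, since the donor is my unit of replication. For each donor, I will subtract the control-vector count from the Cre-vector count. The same calculation in the wild-type preparations tells me what Cre delivery does by itself, so I will subtract that mean difference from the floxed mean difference and report the result with its confidence interval.

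Then I will repeat the calculation for secreted TRAP and resorbed area, scoring the images blind. That will show whether the additional cells come with additional mineral removal.

If the increase holds through those routine checks, I will write that the adaptor restrains osteoclast formation from within the lineage under these culture conditions. No further experiment is needed to support that sentence. How much of the resorption in the whole animal this accounts for is a separate question, which a lineage-restricted Cre line could address later. I can start the analysis this afternoon.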